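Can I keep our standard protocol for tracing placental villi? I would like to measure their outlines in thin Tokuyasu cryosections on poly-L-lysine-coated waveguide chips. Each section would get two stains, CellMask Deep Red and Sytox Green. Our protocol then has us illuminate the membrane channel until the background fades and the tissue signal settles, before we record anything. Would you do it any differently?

I would do the same. The combination to watch on these chips is CellMask with phalloidin, which can give dense bright spots in the actin channel and spoil fine actin measurements. You have no phalloidin and no actin channel, so that is no reason to give up your membrane stain. Do expect ordinary background, since lipophilic dyes stick to surfaces and a waveguide excites its surface most strongly. Bleaching before recording is a workable answer and generally leaves a stable tissue signal. Keep that step if it improves contrast, and trace the villi as planned.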